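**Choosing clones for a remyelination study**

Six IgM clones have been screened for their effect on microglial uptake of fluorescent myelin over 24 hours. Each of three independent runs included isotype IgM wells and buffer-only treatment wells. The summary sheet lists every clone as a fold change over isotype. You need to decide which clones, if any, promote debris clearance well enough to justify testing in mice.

Recalculate the sheet against buffer before committing animals. Control IgM can depress myelin uptake, so a whole panel of inactive clones could look promising. The ranking may survive while the reason for advancing any clone disappears.

Using background-subtracted signals, compute clone/buffer, isotype/buffer and clone/isotype for each run, and derive confidence intervals from the log ratios. Advance a clone only if its clone/buffer interval lies above 1, showing stimulation, and its clone/isotype interval does too, supporting specificity. If only the latter passes, hold the clone back and inspect isotype/buffer for suppression.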